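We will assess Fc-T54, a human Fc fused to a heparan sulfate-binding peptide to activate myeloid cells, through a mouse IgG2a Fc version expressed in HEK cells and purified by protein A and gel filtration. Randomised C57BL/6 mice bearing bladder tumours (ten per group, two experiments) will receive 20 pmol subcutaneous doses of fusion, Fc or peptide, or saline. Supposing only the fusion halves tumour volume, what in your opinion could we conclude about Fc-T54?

Once under the skin, each dose of fusion, roughly a microgram, meets abundant heparan sulfate. Over minutes to hours it should bind, release and drain towards lymph nodes, engaging heparan sulfate and Fc receptors together on myeloid cells. Free peptide is probably cleared quickly, while Fc alone lacks that second anchor.

The species swap could mislead if the mouse Fc failed to engage these receptors. However, IgG2a binds activating mouse receptors well and is the usual counterpart of effector-competent human IgG, while the peptide meets similar sugars in both species. Potency may differ, but loss of function is unlikely, and an inert surrogate would hardly outperform its components.

The peptide could also carry endotoxin through purification. Yet even 10 EU/mg would deliver only about a picogram per dose, far too little to plausibly halve a tumour.

The result would therefore show that the mouse fusion has antitumour activity that neither component provides alone at this dose, giving sound preclinical support for the Fc-T54 design. It would be consistent with myeloid activation, although establishing that mechanism, or the human protein's efficacy and dose, would need separate evidence.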